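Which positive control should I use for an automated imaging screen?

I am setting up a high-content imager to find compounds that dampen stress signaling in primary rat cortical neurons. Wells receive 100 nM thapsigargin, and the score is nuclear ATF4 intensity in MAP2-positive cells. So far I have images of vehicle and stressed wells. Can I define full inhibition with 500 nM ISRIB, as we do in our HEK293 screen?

Use the PERK inhibitor GSK2606414 at 2 µM instead, because it strongly lowers neuronal ATF4. ISRIB clears the signal from HEK293 cells and MAP2-negative neighbors, but neuronal nuclei can stay almost fully bright even as protein synthesis partly returns. You would have hardly any assay window, and an ATF4-only score could miss compounds that act like ISRIB. To catch those, add a homopropargylglycine translation readout within the MAP2 mask. This behavior is thinly documented and varies between labs, so run a pilot plate with both drugs and both readouts first.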